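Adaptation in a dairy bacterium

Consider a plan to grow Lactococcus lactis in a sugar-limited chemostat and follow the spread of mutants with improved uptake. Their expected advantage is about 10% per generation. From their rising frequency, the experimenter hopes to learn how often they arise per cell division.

Estimate this rate with a model of the chemostat. On comparable simulated sweeps, Wright–Fisher finds the advantage but overstates the rate roughly fourfold. My own suspicion is that ignoring overlapping generations and nutrient dependence distorts its timing.

Let ancestor, uptake mutant and other beneficial mutants each grow at rS/(S + k), with genotype-specific maximum r, sugar concentration S and half-saturation constant k. Track sugar inflow, outflow and consumption, and draw Poisson divisions, washouts and mutations in short steps. Fit by simulation-based inference, and report that rate for the uptake mutants.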